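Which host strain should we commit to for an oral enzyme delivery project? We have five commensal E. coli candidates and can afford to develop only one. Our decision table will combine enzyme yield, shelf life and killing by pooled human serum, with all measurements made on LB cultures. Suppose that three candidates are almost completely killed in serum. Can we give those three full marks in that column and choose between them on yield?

Best answer: The numbers in that column come from cells conditioned by LB before they ever meet serum, so they describe each host only in that state. E. coli Nissle 1917 would earn your full marks, although it multiplies dozens of times over in serum after growth in M9 glucose. Nissle shed by mono-colonized mice is resistant too, when tested without culturing. You could thus spend your whole budget on a host whose resistance you had missed.

Rebuild the column before ranking. Give all five hosts and a Nissle control 24 hours of shaking at 37 °C in LB and, separately, in M9 plus 0.5% glucose and 1 mM thiamine. Rinse in PBS, set the density to 2 × 10⁷ cells/mL, and put 25 µL into 75 µL of serum. Take colony counts on mixing and after three unshaken hours at 37 °C, making sure the control reverses.

Score each host by its higher survival, without averaging the media. Mark any survivor as potentially serum resistant, and let yield decide among the hosts killed under both conditions.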